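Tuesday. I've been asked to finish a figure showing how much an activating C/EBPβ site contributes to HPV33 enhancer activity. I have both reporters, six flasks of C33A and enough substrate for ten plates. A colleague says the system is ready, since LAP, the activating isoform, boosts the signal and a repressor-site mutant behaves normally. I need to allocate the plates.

Neither reassurance shows that these cells activate through my site. Surplus LAP could work by an indirect route, and repression can survive where activation fails. In fact, I should expect my mutant to look like wild type in C33A, even if it falls to a quarter in HeLa. Scarce BRM and BRG1, the SWI/SNF ATPases, might be responsible, though I'd have to restore them to find out. Ten plates of repeats can't reveal an effect the cells don't produce.

So the first plates go to choosing the host. I'll put both reporters and a proven activating-site mutant into C33A, HeLa and, if I can get them, primary keratinocytes. I'll use 25, 50, 100 and 200 ng with constant normalizer, then compare areas under the curves within each cell type. Spare cells go to blots for the ATPases and for LAP versus inhibitory LIP.

This pattern rests on little evidence, particularly for HPV33 in keratinocytes, and not every lab sees it. I'll commit the remaining plates once I've seen where the control mutant drops.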